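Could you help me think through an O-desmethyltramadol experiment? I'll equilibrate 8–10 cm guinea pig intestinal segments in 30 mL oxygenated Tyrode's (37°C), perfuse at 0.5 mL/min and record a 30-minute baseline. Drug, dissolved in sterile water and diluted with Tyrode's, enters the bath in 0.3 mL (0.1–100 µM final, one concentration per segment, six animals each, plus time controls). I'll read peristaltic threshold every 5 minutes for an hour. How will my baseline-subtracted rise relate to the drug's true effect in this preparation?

What I am really reading here is the luminal pressure at which slow filling triggers a propulsive wave. It responds to the excitability of the enteric reflex and to wall tone, so I ask what would move it if the drug did nothing.

The addition itself is one candidate. But 0.3 mL in 30 mL is only 1%. Even pure water would lower osmolarity by only about 3 mOsm/L, and a room-temperature aliquot would briefly cool the bath by roughly 0.15°C. Dilution in Tyrode's makes the osmotic change smaller still. I would need much larger disturbances to expect a sustained rise, so I can dismiss the vehicle.

Fatigue or drift over the hour could also raise the threshold, and baseline subtraction alone would not remove that. However, well-oxygenated segments are normally stable over this period, and your time controls measure any drift. With one concentration per segment, there is no carryover either. An inactive drug should give a nearly flat trace matching those controls.

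Finally, I consider what could hide an effect. O-desmethyltramadol is an opioid agonist and may abolish peristalsis at the highest concentrations. There is then no threshold to read, and the pressure reached reflects the apparatus limit. That would be obvious on the trace and would not affect segments that keep producing waves.

I expect your baseline-subtracted rise to track the true inhibitory effect closely, growing with concentration once the drug has equilibrated, with at most a small correction from the time controls. Where peristalsis stops, report complete inhibition and treat any assigned maximum pressure as a lower bound.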